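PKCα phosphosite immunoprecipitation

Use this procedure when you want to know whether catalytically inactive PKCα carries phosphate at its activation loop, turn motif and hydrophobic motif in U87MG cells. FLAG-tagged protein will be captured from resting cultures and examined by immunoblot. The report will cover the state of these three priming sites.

1. Confirm the question. Inferring a catalytic requirement from rescue calls for two mutants and wild type at matched levels, because inactive mutants can behave differently. Labs' findings on that differ, so it needs checking locally. This procedure measures only priming.
2. Transfect wild type and either D463H or D463N, because both mutants are similarly primed in these cells.
3. Lyse and capture with phosphatase inhibitors present, to preserve the phosphates.
4. Normalize each site's signal to FLAG, to correct for recovery, and report the single mutant's result relative to wild type.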